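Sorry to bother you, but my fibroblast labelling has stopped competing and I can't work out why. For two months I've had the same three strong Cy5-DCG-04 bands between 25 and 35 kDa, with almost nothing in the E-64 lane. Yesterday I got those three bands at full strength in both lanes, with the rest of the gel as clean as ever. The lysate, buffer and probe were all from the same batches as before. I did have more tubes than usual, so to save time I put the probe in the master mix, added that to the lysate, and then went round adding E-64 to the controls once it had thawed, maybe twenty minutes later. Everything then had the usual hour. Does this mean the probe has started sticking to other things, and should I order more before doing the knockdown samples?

The order of addition almost certainly explains this, and you don't need new probe. DCG-04 and E-64 both bind irreversibly to the same active-site cysteine. The probe had a twenty-minute head start, which can be enough to finish labelling, and E-64 cannot displace it afterwards. Nonspecific sticking would usually give extra bands or a smear, whereas you have the same three bands on a clean background.

I'd run one small check with ordinary lysate before the knockdowns:

1. Thaw the E-64 before you start, and make the master mix with buffer and DTT but no probe.
2. Dispense the lysate and mix into three tubes. Add your usual E-64 concentration to the first (20 to 50 µM is typical) and matching solvent to the other two.
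3. Leave them for 30 minutes at your labelling temperature.
4. Add probe to all three. Twenty minutes later, add E-64 to the third tube to recreate yesterday's conditions.
5. Stop them all after the usual hour by heating in sample buffer.

The first lane should be nearly blank and the other two strong. If so, go straight ahead with the knockdowns. If the first lane still labels, repeat with freshly made E-64, as the inhibitor stock would be the next suspect.

For large runs, you can still save time by making a second mix of probe in buffer just before use and adding it last with a repeating or multichannel pipette. Yesterday's samples without E-64 should still be valid, although they lack a competition control.

Since labelling may be complete within twenty minutes, your usual hour probably reports the amount of active enzyme, which suits a knockdown comparison. Just match the protein concentrations and keep the scan below saturation so that a partial reduction shows up.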